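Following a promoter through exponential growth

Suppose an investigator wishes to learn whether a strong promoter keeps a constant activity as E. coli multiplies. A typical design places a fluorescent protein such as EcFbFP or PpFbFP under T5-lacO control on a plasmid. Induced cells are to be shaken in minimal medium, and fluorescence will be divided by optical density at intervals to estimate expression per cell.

The critical detail is the choice of flavin protein. In such cultures, EcFbFP and PpFbFP progressively lose fluorescence per unit OD, especially on glycerol, creating a false impression of promoter shutdown. YFP and iLOV remain nearly constant.

Therefore, use iLOV, and pair it with a YFP or GFP construct sharing its promoter, vector and host. Grow both in replicate on one well-aerated plate, subtract the fluorescence/OD of nonexpressing cells in each channel, and compare exponential-phase curves. Attribute shared trends to the promoter, and resolve disagreements by measuring mRNA.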